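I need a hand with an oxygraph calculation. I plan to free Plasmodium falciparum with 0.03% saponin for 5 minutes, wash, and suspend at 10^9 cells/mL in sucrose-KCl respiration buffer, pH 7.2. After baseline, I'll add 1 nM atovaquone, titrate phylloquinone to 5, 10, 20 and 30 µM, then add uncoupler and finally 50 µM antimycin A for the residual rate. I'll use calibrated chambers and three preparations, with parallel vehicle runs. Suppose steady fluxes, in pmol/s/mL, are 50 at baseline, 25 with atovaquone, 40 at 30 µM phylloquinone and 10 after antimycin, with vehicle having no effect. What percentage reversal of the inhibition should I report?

Report 60% reversal at 30 µM phylloquinone. Atovaquone lowers the flux by 25 pmol/s/mL and phylloquinone restores 15 of that, so the calculation is (40 − 25)/(50 − 25) × 100.

Subtracting the antimycin residual of 10 gives mitochondrial rates of 40 at baseline, 15 with atovaquone and 30 with phylloquinone. The reversal is still 60%, because the residual cancels. On those corrected rates, atovaquone inhibits respiration by 62.5%, and phylloquinone brings it back to 75% of baseline. That 75% describes the activity present, so keep it distinct from the reversal. The uncoupled rate does not enter this calculation.

Could the quinone be consuming oxygen itself and imitating recovery? It is added in its oxidised form, so it would need continuous reduction to do so, and phylloquinone is a poor redox cycler compared with menadione. Such cycling would also generally persist after antimycin. Your entire residual, with phylloquinone still in the chamber, is only 10, which cannot account for a rise of 15, and some residual is normal anyway. The antimycin step in your vehicle runs already gives you that background without quinone. Any oxygen introduced by the injection would cause a brief disturbance and would not affect steady fluxes.

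Calculate the reversal separately for each of the three preparations, and report the mean and standard deviation, stating that it was measured against 1 nM atovaquone.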